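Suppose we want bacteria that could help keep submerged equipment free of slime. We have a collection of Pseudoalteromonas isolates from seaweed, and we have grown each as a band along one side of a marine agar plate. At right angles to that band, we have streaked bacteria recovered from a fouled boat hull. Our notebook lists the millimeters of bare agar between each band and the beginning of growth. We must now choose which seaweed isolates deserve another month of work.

Before you cross out the zeros, ask how much of the plate that number describes. It tells you that the hull bacterium, our indicator, grew beside the producer. It says nothing about the agar two centimeters away. An indicator can grow close to an active producer and disappear farther along. We call that a paradoxical zone, or Eagle effect, and it is why we read the whole streak.

To trust a distant bare patch, you need even inoculation. A small loop dragged outward runs short of cells and imitates inhibition. So use a swab and a 0.5 McFarland suspension. Make the streaks as long as will fit, about 2 cm apart, and mark both ends. Do exactly the same on several marine agar plates of equal age with no producer. Those controls must grow uniformly, and only thinning beyond their variation counts.

After incubation, put test and control side by side and travel from mark to mark. Divide the streak into normal, impaired and absent growth, writing down each boundary's distance from the producer's edge. Each length is its end minus its start. Add the bare lengths for complete inhibition, and separately add the thin lengths for partial inhibition. If there is just one clearing that starts at the band, followed by normal growth, your notebook was already right.

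Now flag any streak that does better near the band than farther out. Is that nearby growth continuous, or is it scattered colonies that might be resistant variants? Record which, keep the producer, and repeat with a fresh suspension. Try streaking backward, too. Depletion follows your hand, whereas inhibition should stay at about the same distance. Serial dilutions of an extract offer further confirmation.

We do not know how common this is in marine isolates, and the shape proves nothing about mechanism or strength. But you may call an isolate inactive under these conditions only when the entire streak looks like its control.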